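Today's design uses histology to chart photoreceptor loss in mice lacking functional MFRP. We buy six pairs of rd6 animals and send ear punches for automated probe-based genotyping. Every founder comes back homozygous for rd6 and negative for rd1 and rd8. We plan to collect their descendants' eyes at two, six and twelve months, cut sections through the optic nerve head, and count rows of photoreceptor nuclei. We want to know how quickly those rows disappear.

Before you pair anything, ask what those probes can see. Each reads one site. The rd1 probe examines *Pde6b* exon 7, so it passes a mouse carrying rd10 in exon 13, and rd10 has turned up in purchased rd6 stock. Carriers give you no warning. Mate two, though, and about a quarter of the pups lose their outer nuclear layer by six weeks. Your first sections would blame that on MFRP.

So amplify exon 13 separately from each founder and Sanger sequence c.1678C>T. On the coding strand, C alone is wild-type, C with T is a carrier, and T alone is a homozygote. Breed only rd6 homozygotes clear of rd1, rd8 and rd10. Save their DNA, and test every later import.

Even though your endpoint is histology, scan the first litters by OCT at four and six weeks. Severe thinning or detachment in a subset suggests a second mutation, possibly one you never assayed. The evidence comes from one colony, so nobody can quote you a frequency, but checking takes one amplicon per founder.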